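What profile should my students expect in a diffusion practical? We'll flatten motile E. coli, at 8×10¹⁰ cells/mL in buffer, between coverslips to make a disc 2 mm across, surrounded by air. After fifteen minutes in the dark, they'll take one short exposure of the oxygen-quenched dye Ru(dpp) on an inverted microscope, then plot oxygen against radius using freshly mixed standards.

Bleaching hardly matters with one short exposure. More important is that your sample can rearrange itself, while the calibration assumes that it stays uniform. Whatever a specimen itself does to a signal gets counted as analyte unless the reference does likewise. In NMR of fecal extracts, for instance, a variable background, probably from large molecules, is integrated along with the peaks and inflates metabolite concentrations.

Your interference takes light away. Oxygen runs out about 300 µm from the rim, and the bacteria further in stop swimming and drop onto the bottom coverslip, screening the dye. A dim dye reads as oxygen, so expect a fall followed by a false rise towards the centre. Students may blame a leak, but glass admits no oxygen.

Mixed standards won't reliably correct this, even at the right density. Have students take a bright-field picture with any dye exposure, draw round the dense core, and confirm at high power that its cells are immotile. They should mark that area "inferred anoxic" and calculate oxygen only in the swimming shell, where the curve should approach zero at the core's border.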